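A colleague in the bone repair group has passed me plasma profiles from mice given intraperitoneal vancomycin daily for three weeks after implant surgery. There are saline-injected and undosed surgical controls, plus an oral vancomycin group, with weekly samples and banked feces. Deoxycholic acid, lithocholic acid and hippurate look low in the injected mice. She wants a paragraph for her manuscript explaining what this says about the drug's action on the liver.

Before I write about the liver, I notice that all three compounds depend on gut bacteria. Giving the drug by needle does not rule those out. In rats, repeated intraperitoneal vancomycin can depress the same classes of markers, even though elimination is mostly renal. Support for that is slim and mice may differ, so I must check in these animals.

The banked feces matter most. I will request drug concentrations and sequencing for both dosing routes and their controls, remembering that metabolites can move while overall composition barely changes.

For plasma, I will take log10 of each value over the same week's undosed median, then fit treatment and day with a random mouse effect. Injected mice get compared with saline mice. The oral group lacks its own vehicle, so its contrast is provisional. If clustering the t-values puts both routes together, with secondary bile acids down week after week, I cannot call this a purely host response.

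Raised taurocholate would strengthen the case for gut exposure, though unchanged taurocholate would settle nothing. Hippurate alone is weak evidence, because it needs host glycine conjugation and vancomycin can injure kidneys. I will ask for renal markers and hold the paragraph.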